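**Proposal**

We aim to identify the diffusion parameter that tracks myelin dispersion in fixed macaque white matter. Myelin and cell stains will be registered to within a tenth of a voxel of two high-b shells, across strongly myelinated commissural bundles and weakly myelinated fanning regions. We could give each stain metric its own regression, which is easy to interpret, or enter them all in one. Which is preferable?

**Review**

Most readers will worry about aligning sections with scans, but an error of a tenth of a voxel is too small to govern this choice.

My concern is that the property of interest travels with another that affects the same readout. An unadjusted comparison assigns their combined effect to whichever is being tested. In mouse eyeblink conditioning, poor learners can seem to mistime their blinks simply because small random movements form more of their detected responses. Including response amplitude in the model helps to separate strength from timing.

In this proposal the fanning regions are also the myelin-poor ones. A separate regression would make fanning look like axon depletion, and you would probably report, with great confidence, that dispersion tracks extra-axonal space replacing axons.

Take the second option. Both changes weaken anisotropy, and the main distinction is that only the fraction change moves the spherical mean. Even a little density effect left in the slope can therefore decide the contest.

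Please specify one regression with an intercept and four centred predictors: myelin density, myelin dispersion, cell density and cell-stain dispersion. Score candidates from its slopes, and verify that the dispersion effect on each shell's mean is close to zero. Keep the separate fits as a diagnostic, reporting any change of winner as a sign of shared variance.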